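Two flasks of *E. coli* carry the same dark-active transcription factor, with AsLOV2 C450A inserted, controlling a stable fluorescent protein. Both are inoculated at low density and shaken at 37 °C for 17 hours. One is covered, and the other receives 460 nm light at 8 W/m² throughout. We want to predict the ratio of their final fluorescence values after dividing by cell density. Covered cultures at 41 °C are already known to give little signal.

First, assign the illuminated hybrid to the off state on the basis of its exposure. The dose is 8 W/m² × 61,200 s, or about 490 kJ/m², and about 350 kJ/m² overnight is sufficient. C450A prevents adduct formation, yet prolonged light can still switch the domain, probably through flavin photoreduction.

Now let A be the fluorescence per density from fully active cells, and B that from inactive cells. A stable reporter accumulates throughout growth. If a fraction f of that growth occurs with the hybrid off, then approximately

F = (1 − f)A + fB.

The dark-to-light ratio is therefore

R = A/[(1 − f)A + fB].

Assuming that the mutant ignores light sets f = 0 and gives R = 1, which suits a brief exposure at harvest. Continuous illumination instead pushes f toward one, so R approaches A/B. Estimate B from the covered 41 °C cultures, anticipating a ratio of roughly ten or more.

The switching kinetics are unknown, so check by varying exposure time, monitoring flask temperature and including an insert-free control.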